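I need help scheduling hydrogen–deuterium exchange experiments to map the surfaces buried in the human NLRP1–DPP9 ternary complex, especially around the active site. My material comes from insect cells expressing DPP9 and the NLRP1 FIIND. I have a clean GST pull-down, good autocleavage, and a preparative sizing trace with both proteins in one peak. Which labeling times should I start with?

Fix the sample before choosing times, because you would probably be mapping mostly unbound DPP9. The active site is engaged by a free UPA, and autocleaved FIIND rarely lets its UPA go. Your coelution can reflect a loose binary complex that dilution breaks up.

Express SUMO–UPA, fused directly at residue 1213, alongside your two constructs and repurify. Reports are inconsistent, so verify by SEC–MALS that the new material contains a roughly 250–265 kDa species while the old gives about 200 kDa. Then pilot labeling from ten seconds to an hour.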